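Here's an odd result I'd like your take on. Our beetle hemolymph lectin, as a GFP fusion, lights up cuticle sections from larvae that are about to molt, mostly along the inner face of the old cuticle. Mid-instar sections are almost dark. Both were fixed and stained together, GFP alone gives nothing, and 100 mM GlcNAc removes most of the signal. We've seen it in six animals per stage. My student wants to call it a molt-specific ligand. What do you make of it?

The staining sounds real, but my first reading is ordinary chitin that becomes accessible at the molt. Molting fluid digests the old cuticle from its inner face, stripping protein from the fibrils and creating new chain ends exactly where you see signal. Mid-instar cuticle has plenty of chitin, but it is coated in protein. Your controls support sugar-dependent binding without showing that the ligand is new.

I'd do these in order:

1. Unmask mid-instar sections. Try 1 M NaOH at 60 °C for 30 to 60 minutes on adhesive slides, or proteinase K if they lift, then rinse well and stain beside untreated neighbours. If they light up and GlcNAc blocks it, a ligand was there all along. If they stay dark, try a brief chitinase digestion, wash well and restain. Your lectin might bind only nonreducing GlcNAc ends, which are scarce in intact chitin.
2. Digest premolt sections with chitinase overnight at about pH 6, alongside a buffer control. Loss of signal points to chitin, though incomplete digestion could brighten an end binder's signal. Include protease inhibitors, since crude chitinase could also remove a glycoprotein ligand.
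3. Stain both stages with a labelled chitin-binding domain, preferably far-red to avoid cuticle autofluorescence. The same stage difference with an unrelated probe would support accessibility. It also lets you check that the unmasking and digestion worked.
4. Test the fusion on chitin beads, both untreated and briefly chitinase-digested and washed. A soluble lectin may not need the digestion, but better binding afterwards would fit end recognition. Also compete the tissue staining with chitotriose at around 0.1 to 5 mM. Much stronger inhibition than with GlcNAc would fit a preference for chitin chains, while similar molar potency would fit end binding.

If the signal survives effective chitin digestion and mid-instar cuticle stays dark after both unmasking and brief digestion, your student's idea gains ground. The best candidate then is a GlcNAc-bearing glycoprotein in the molting fluid or ecdysial membrane. Probe blots of molting fluid and cuticle extracts with and without GlcNAc, then identify any specific bands by pull-down and mass spectrometry.

For now, I'd write "GlcNAc-inhibitable binding to the inner face of premolt cuticle." Exposed chitin could still be an interesting result, particularly if the native lectin turns out to reach that surface in the animal.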